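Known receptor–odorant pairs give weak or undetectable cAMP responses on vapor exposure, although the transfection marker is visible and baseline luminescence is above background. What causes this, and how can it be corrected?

The likeliest cause is poor receptor surface expression, followed by problems with the vapor exposure. The marker and baseline show that transfection and the sensor work, but many odorant receptors remain trapped in the endoplasmic reticulum. On one plate, compare vapor, odorant added in liquid (about 1 to 300 µM) and 10 µM forskolin, with empty vector controls and matched well volumes.

If only forskolin works, improve trafficking. Use Rho-tagged receptors with cotransfected RTP1S, ideally in Hana3A cells, starting near 50 ng receptor, 10 ng RTP1S and 50 ng sensor plasmid per well of a 96-well plate. Verify the clone's sequence, since some common alleles barely function. For stubborn receptors, try a Lucy leader or M3 muscarinic receptor coexpression, and check surface staining by flow cytometry.

If liquid works but vapor fails, use fresh odorant, titrate the source concentration, and equilibrate the closed chamber for at least five minutes. Expose the plate without its lid, starting with 50 µL in every well. A thinner layer can weaken the response despite the shorter diffusion path, possibly because cells dry or have less substrate. The best volume may depend on your setup, so compare a few on either side of 50 µL.

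If forskolin is also weak, load fresh substrate for two hours at room temperature and check cell health and well volume.

An unusually high baseline can instead mean that stray odorant has already activated the receptors. Air out the reader between runs, and load plates well away from odorant stocks.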